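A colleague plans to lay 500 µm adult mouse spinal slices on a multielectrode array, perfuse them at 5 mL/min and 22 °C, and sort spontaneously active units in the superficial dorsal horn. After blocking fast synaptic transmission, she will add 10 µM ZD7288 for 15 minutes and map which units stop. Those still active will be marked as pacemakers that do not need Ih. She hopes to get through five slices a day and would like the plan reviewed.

The exposure needs to change from 15 minutes to 90. In superficial dorsal horn neurons under these conditions, 10 µM ZD7288 can take well over an hour to block Ih almost completely. Her map would be drawn during partial block, so a unit marked as not needing Ih could still be running on it. The array records only spikes and would give no warning.

I recommend this sequence.

1. Apply 5 µM NBQX and 20 µM picrotoxin for 30 minutes, and take each unit's control rate from the last five. Most irregular units will be inhibited, while most regular ones will continue.
2. Keep both blockers flowing and add 10 µM ZD7288 for 90 minutes.
3. Measure spontaneous firing from minute 85 to minute 90. Mark a unit as inhibited if it fires at 20% of control or less. Expect this in roughly three quarters of the units that survive synaptic blockade.
4. Run other slices in vehicle for just as long, to see how much activity fades with time alone.

Any responses to stimulation through the array should stay out of the scoring, because ZD7288 can increase evoked firing.

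Since the array samples the underside of the slice, she should also check the timing in a few patched neurons, matching depth, temperature and perfusion as closely as she can. She should hold at −62 mV, step to −132 mV for 1.5 seconds every five minutes, and take Ih as steady-state minus instantaneous current. The scoring window belongs where Ih is nearly gone in the drug and still stable in vehicle.

Units that fall silent can be reported as supporting a role for Ih, although an off-target action over so long an exposure could contribute. She should plan on fewer slices per day and book two hours of recording for each.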